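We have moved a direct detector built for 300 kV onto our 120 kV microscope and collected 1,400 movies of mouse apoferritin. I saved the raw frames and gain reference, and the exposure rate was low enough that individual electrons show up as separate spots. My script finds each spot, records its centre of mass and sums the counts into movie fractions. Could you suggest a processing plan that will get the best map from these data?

Change how your script handles big spots. At 120 kV, their brightest pixel appears to lie near the entry point, while faint charge, probably from backscattering, drags the centre of mass away. The brightest pixel is therefore the better position, and keeping the whole footprint is better still.

1. Gain-correct and threshold the frames, then group connected pixels into events.
2. Keep sub-pixel centroids for events of one to four pixels.
3. For an event of N pixels, with N at least five, add 1/N to each pixel. This suppresses high-frequency noise from poorly located electrons.
4. Compare with your original counting, using all events and identical particles and alignments. Convert each half-map Fourier shell correlation (FSC) to SNR = 2FSC/(1 − FSC) and plot the ratio. Expect roughly a fifth more at half Nyquist.
5. Reprocess from motion correction onward, since cleaner images also align better.

The cutoff rests on one detector model. Check yours by reconstructing each event size at equal counts and seeing where the FSC drops sharply. Chromatic aberration may still limit your resolution.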